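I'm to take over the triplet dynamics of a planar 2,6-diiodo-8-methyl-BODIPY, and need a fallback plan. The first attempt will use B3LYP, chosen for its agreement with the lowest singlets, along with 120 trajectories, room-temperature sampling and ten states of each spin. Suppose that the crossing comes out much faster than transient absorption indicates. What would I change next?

The functional earned its place on one property and is being asked for another. When a rate depends on mixing with levels outside the calibration, those levels can be badly wrong without leaving any trace in the fit. Refining that fit would get me nowhere.

Which levels are they here? The low ππ* states have only a few cm⁻¹ of spin–orbit coupling among themselves. The big terms come from iodine's in-plane lone pairs, through high nπ* states. Those transfer charge, and B3LYP has too little exact exchange for them, leaving them more than 1 eV low. With half the proper gap, I'd get about four times the mixing. That could make crossing too fast, although the link to simulated times hasn't been measured, and I might waste weeks blaming the sampling.

My next move is thus a wider benchmark, and it's worth doing before the first attempt. I'll run ADC(2) at the ground-state geometry, raising the root count until the nπ* states of both iodines and the first C–I σ* states show up. I'll line up M06-2X and Tamm–Dancoff BHLYP against it by orbital character. Anything that seriously undershoots those states is out, whereas an S1 0.4 eV high is acceptable. After rechecking energies and couplings toward the S1 minimum, I'll run with the strong partners included and keep B3LYP for the absorption spectrum alone.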